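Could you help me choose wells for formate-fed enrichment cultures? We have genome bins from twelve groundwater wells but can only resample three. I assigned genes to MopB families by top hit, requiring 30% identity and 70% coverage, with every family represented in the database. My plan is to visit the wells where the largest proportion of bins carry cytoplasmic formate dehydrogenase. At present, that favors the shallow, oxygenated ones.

Verify the assignments before booking the trip. Aerobes commonly carry complex I, whose NuoG/Nqo3 subunit resembles formate dehydrogenase but binds no molybdenum or tungsten. It can match the enzyme best even when the database contains NuoG, so your ranking may partly reflect complex I.

First, recover the full genes from the contigs and translate them, preserving any selenocysteine codons. Align all candidates, however high their scores, with characterized enzymes and NuoG proteins. Use an enzyme of known structure to find the metal ligand, which is distinct from the iron-sulfur cysteines.

That column is the deciding evidence. Keep sequences with cysteine or selenocysteine there, reject well-aligned sequences without either, and leave fragments or doubtful alignments unresolved. Confirm the calls with a tree and gene neighborhoods, where adjacent complex I genes point to NuoG.

For each well, divide the bins with a retained gene by all bins surveyed, then repeat with unresolved candidates included. Favor wells that rank highly both ways. Your cultures will still have to show whether these organisms consume formate.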